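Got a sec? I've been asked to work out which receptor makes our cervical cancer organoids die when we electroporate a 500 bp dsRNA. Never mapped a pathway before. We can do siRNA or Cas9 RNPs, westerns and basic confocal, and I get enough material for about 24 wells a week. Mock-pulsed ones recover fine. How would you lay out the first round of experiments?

I'd knock out PKR, RNase L, MAVS and TRIF separately and see which rescues survival. The first three cover the main cytosolic dsRNA pathways, with RNase L acting downstream of the OAS sensors and MAVS downstream of RIG-I and MDA5. PKR is my first guess, but shared responsibility is common. TRIF covers endosomal TLR3, so include it even if dsRNA is harmless without a pulse. In HeLa, TRIF helps cytoplasmically delivered dsRNA kill once PKR has depleted the caspase 8 inhibitor cFLIP, though your organoids may differ.

Use week one to set up the assay. Run mock and three doses (your usual, a third and a tenth) in triplicate, and choose the lowest that kills about 60 to 70%. Score at 6, 24 and 48 hours by confocal with Hoechst and propidium iodide, or use CellTiter-Glo 3D as an endpoint, though one late reading can hide partial rescue. Pool the other twelve wells into mock and treated lysates at four to six hours, and blot for phospho-PKR, phospho-eIF2α and phospho-IRF3. If you can borrow a Bioanalyzer, check for rRNA cleavage by RNase L too. These show what is active, while knockouts show what kills.

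Next, make the knockouts using Cas9 RNPs with two or three guides per gene, plus a control guide targeting a safe locus such as AAVS1. Buy synthetic guides, since in vitro transcribed ones can trigger RIG-I. Allow 10 to 14 days for recovery and confirm protein loss by western. If editing is poor, use siRNA about 72 hours before challenge, though partial knockdown makes negative results weak.

The test then takes 20 of your 24 wells: five genotypes, mock or dsRNA, in duplicate. Normalise each genotype to its own mock and repeat in three separate weeks. Keep fragment size consistent, and check delivery once with labelled dsRNA so that poor uptake doesn't masquerade as rescue.

If MAVS loss protects, test RIG-I and MDA5 next. If RNase L loss protects, start with OAS3. If TRIF loss protects, knock out TLR3 to confirm the receptor. Partial or absent rescue calls for PKR/RNase L and PKR/TRIF double knockouts, and any hit needs confirming with independent guides.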